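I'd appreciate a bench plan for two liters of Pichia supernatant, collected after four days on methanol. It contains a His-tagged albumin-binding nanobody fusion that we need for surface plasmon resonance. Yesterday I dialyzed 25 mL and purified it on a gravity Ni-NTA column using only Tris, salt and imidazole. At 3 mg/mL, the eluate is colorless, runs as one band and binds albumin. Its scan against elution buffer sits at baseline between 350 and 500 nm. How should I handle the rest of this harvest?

Keep the purification you used yesterday.

With methanol-induced Pichia, I always consider whether a yellow pigment has come through attached to the protein. It resists imidazole and high salt, and a single band cannot exclude it. When it is present, I wash the bound protein with 20 column volumes (CV) of 1% LDAO, a zwitterionic detergent, and then with 30 CV of buffer. However, the pigment shows up as a broad hump around 400 nm, and your untreated eluate is colorless and flat across that range. The extra wash would only give you residual detergent to worry about in your binding measurements.

Here is how to proceed.

1. Clarify the supernatant and dialyze it against PBS, since protein in untreated medium may bind the resin poorly.
2. Prepare a running buffer of 20 mM Tris and 150 mM NaCl at pH 8.0. Recheck the pH of any portion to which you add imidazole.
3. Multiply yesterday's yield by about 80 to estimate your total protein. Pack enough Ni-NTA to hold that amount, using the supplier's stated capacity, and equilibrate it.
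4. Load the dialyzed medium by gravity and save the flow-through.
5. Pass 20 CV of running buffer with 20 mM imidazole through the column.
6. Elute in running buffer with 300 mM imidazole, collecting fractions.
7. Examine the flow-through, wash and fractions by SDS-PAGE, and pool the clean fractions. If much product escaped capture, reload it onto fresh resin.
8. Scan the pool against elution buffer at about the same concentration as before, and keep the trace for your batch record.
9. Exchange the protein into your instrument's buffer, determine its concentration at 280 nm and confirm albumin binding.

Because this is the same harvest, you can expect the large preparation to resemble the small one, and you can book the instrument as planned.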